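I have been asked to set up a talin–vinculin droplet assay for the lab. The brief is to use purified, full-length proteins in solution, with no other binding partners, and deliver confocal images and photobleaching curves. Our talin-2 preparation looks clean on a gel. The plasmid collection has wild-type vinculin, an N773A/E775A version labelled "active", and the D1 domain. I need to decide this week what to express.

What will open talin here? I have no membrane or integrin, so vinculin has to engage it while it is closed. That makes the label "active" worth questioning. Vinculin's head grips its tail at two contacts, and N773A/E775A loosens just one. Binding activity does not guarantee condensation, and I should expect essentially none. D1 avoids autoinhibition but makes no droplets either, presumably because it leaves talin dimers unconnected.

So I have cloning to do. I will add K944Q, R945Q and K1061Q to the full-length N773A/E775A plasmid, releasing the second contact too. Fewer changes might work, but these five are sufficient.

I will premix the proteins and dilute into pH 7.5 buffer with 50 mM KCl and 0.25% methylcellulose, watching salt carryover. My first guess is 1 to 6 µM of each, scored by total droplet volume after an hour at room temperature. Bleaching comparisons need matched ages. Wild type and the fivefold mutant plus A50I, which blocks talin binding, should both stay clear. I cannot assume the same requirement holds in cells.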